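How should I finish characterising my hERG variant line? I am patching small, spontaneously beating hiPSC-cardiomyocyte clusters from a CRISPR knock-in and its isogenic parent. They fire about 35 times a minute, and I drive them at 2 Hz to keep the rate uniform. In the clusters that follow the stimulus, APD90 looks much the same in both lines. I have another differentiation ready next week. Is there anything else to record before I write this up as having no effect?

Record their spontaneous beats and analyse them fully. A variant that speeds hERG deactivation leaves less outward current late in diastole, so natural beats start more depolarised. Pacing can hide the accompanying APD difference, probably because you fire the cell before that voltage gap opens.

Name spontaneous and paced APD90 as endpoints beforehand, testing each at 0.025. Record 1–2 minutes without stimulation or holding current. Then pace at 1 Hz for about a minute, and slower where intrinsic beating allows. At 2 Hz you risk losing precisely the clusters with long APDs, so report the fraction captured per line at each rate.

Average ten or more consecutive stable beats per mode. Measure APD20, APD90, cycle length, maximum upstroke velocity and take-off potential, the voltage just before the upstroke. The most negative diastolic voltage can miss the effect.

If only spontaneous APD differs and the longer-APD line beats more slowly, compare overlapping cycle lengths. A slower upstroke, longer APD20 and depolarised take-off that normalises with pacing suggest a diastolic mechanism. Evidence for that mechanism is limited, so check hERG deactivation by voltage clamp.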